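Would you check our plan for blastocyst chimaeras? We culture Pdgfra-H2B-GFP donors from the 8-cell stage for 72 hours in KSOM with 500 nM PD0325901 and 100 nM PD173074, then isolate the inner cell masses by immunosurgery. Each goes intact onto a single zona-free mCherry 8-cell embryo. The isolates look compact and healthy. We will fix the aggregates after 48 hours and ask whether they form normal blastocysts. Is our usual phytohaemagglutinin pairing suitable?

Yes, it is. Late inner cell masses need orienting when they carry a primitive endoderm layer, which stays on the surface in place of trophectoderm unless it is put against the host. Your two inhibitors prevent that endoderm from forming, so the isolates consist of epiblast and any side can make contact.

Stick the pairs together as usual, rinse in M2, and culture in KSOM before scoring at 48 hours. Expect normal blastocysts in which the host supplies both trophectoderm and primitive endoderm. Development to term is untested for these donors, but your endpoint does not require it.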